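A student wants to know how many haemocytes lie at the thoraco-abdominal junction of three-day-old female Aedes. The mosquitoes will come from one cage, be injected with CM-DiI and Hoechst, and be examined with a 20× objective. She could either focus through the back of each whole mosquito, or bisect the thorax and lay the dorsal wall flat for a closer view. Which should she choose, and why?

Model answer: The options differ in whether tissue next to the target is injured while a label is present. Selectivity depends on the condition of the specimen as well as on the dye. Tissue that stays dark when whole can become stained once broken, and small labelled objects are then lost against it. Improving access can therefore reduce what is visible.

The small objects here are haemocytes, and the neighbouring tissue is the flight muscle that fills the thorax. Bisection cuts straight through it. The flat mount would yield an undercount, and the student would underrate the junction as a site where haemocytes gather.

She should use whole mosquitoes, because disrupted flight muscle takes up CM-DiI non-specifically and its fluorescence hides the cells. She should inject about 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS, through a small puncture away from the junction, and incubate for 20 minutes at 27°C. She should then chill each animal, mount it dorsal side up with the thorax uncompressed, and promptly count through the cuticle within fixed landmarks. Some deep cells may still escape her, but she should leave all cutting until the count is recorded.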